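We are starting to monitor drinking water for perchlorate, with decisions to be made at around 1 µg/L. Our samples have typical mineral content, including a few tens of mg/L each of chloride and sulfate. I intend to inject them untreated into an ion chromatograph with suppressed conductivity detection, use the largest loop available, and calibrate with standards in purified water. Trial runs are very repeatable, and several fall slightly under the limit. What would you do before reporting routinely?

A quick report could pass water that actually exceeds the limit. Common anions leave a tail that obscures perchlorate, potentially cutting large-injection results by 30–50% around 1 µg/L. More volume or less perchlorate makes this worse, while precision still looks excellent.

Prepare limit-level spikes in representative perchlorate-free water and test several loops. Calculate recovery as spiked response divided by equal purified-water standard response, and choose a sufficiently sensitive volume giving 85–115%. Divide existing readings by their own loop's recovery and confirm borderline cases by mass spectrometry. Results elsewhere conflict, so verify this on your instrument.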